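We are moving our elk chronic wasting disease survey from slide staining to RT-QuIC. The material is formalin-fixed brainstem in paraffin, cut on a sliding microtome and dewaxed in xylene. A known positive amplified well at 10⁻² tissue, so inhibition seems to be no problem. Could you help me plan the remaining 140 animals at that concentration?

Your bigger risk at 10⁻² is that uninfected brain may also react. Laboratories vary, so find out with dozens of matched negative elk.

Exclude microtome carry-over first by facing every block with a new blade and sampling with another. Recut suspect blocks that way, because contamination can survive a simple rerun.

Next, titrate those negatives alongside positives, including weak ones, and score the whole survey at the one dilution that separates them best. Begin with 10⁻⁴ tissue (10% homogenate diluted 1:1,000), although elk tissue or early infections may need heavier loading.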